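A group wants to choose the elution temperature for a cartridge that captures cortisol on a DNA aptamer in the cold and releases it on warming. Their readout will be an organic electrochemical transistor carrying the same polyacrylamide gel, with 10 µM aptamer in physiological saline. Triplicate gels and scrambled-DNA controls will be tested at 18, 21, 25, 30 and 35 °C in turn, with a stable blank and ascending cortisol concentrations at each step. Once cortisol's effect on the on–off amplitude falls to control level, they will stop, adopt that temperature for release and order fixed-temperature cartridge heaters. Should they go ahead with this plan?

The transistor registers a channel current governed by ion movement and potential at the gel and electrodes. The group wants the disappearance of cortisol's effect on that current to mean that a loaded cartridge will give up its cortisol. This requires that binding changes the amplitude, that it would still do so at each warmer temperature, and that losing the response corresponds to useful release.

Scrambled DNA supports the first step by accounting for nonspecific effects, and triplicates address variation between gels. Fresh blanks allow for temperature shifts in baseline conductivity. Ordinary polyacrylamide has no sharp collapse transition in this range, so wholesale gel collapse is unlikely.

The second step remains assumed. Warming could reduce the conformational or electrical difference between free and bound aptamer while cortisol still binds. The scrambled gel cannot reveal this, because it has no specific response to lose. The fixed order adds another route to the same result: each warmer test follows exposure to the highest cortisol concentration, and retained cortisol could occupy the sites. A stable blank shows that the current has stopped changing, but does not show that the gel is empty. A silent sensor could therefore be one still holding cortisol.

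Even a real weakening of affinity need not give good elution. With 10 µM aptamer, a dissociation constant of 10 µM would still leave about half of a trace cortisol load bound within the gel at equilibrium, and rebinding would slow its escape. Stopping at the first null response and buying fixed-temperature heaters would make any such error expensive.

The group should hold the order until release has been measured directly. Load fresh gels in the cold, wash them, and elute at the candidate temperature using the cartridge's intended volume and time, alongside a gel kept cold. Measure recovered cortisol by immunoassay or mass spectrometry. If warming gives the required recovery, order the heaters. Otherwise, repeat at higher temperatures, beyond 35 °C if necessary, and adopt the lowest that does.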